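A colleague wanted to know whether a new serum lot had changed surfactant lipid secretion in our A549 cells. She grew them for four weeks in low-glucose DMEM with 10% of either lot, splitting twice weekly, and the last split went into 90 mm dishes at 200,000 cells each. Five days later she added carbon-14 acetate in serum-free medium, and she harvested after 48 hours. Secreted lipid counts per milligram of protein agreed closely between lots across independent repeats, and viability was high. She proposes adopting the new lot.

Her comparison is sound, and she can go ahead. Four weeks of culture would matter if the cells had spent that time in the same dish. A549 monolayers left unpassaged in DMEM secrete most lipid per unit protein at about a week, then deteriorate, probably from crowding, until they make almost no phosphatidylglycerol and many cells are dying. Two serum lots could look alike in such dishes simply because both cultures were failing.

Her cells, however, were split twice weekly. The age that counts is the time since the last seeding, which was seven days, from a sparse start of roughly 3,000 cells per square centimetre. The earlier weeks were ordinary maintenance.

The usual analysis therefore applies. For each dish, multiply the lipid counts per millilitre by the medium volume and divide by cell protein. Take the ratio of new lot to old within each repeat, and report the average with its confidence interval. Close agreement in healthy cultures supports using the new serum for this assay, with the schedule unchanged.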